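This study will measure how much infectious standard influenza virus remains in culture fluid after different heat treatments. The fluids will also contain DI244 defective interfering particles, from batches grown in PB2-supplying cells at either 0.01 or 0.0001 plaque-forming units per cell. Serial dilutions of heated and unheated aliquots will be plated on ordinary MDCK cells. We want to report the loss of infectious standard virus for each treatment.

Production multiplicity matters when DI244 titers are taken as a measure of antiviral potency. Batches grown at very low multiplicity in complementing cells have normal titers but interfere much less, and must be judged against a low virus challenge.

Here the quantity of interest is infectious standard virus, and the assay uses ordinary MDCK cells. These supply no PB2, so defective particles cannot form plaques on them, whether or not they carry the DI244 segment. The usual plaque count therefore measures what we want.

We will plate tenfold dilutions in replicate, include uninfected wells, and count wells with clearly separated plaques. Titer will equal the mean plaque count divided by the product of the dilution fraction and the inoculum volume in milliliters. For each treatment, log reduction will equal log10 of the unheated titer minus log10 of the matching heated titer. Samples without plaques will be recorded as below the detection limit, giving a minimum reduction.

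We will report these reductions with their variation across replicates, using the same calculation for every fluid.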